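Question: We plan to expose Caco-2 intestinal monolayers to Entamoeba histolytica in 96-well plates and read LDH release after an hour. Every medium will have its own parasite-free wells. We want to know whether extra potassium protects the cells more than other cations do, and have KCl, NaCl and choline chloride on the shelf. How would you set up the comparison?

Best answer: Most people would worry about salt making the cells leak, but your parasite-free wells will reveal that. I'd think harder about measuring one addition against other additions.

When a reference already does part of what the treatment does, the gap between them shrinks. Mouse geneticists meet this with an Atf4 allele built for later deletion: the inserted DNA already disables the gene in the controls, so deleting it seems to do nothing.

Your references are sodium and choline, and neither can be assumed inert for Caco-2, since both protect HT-29 intestinal cells from amoebae, for reasons still unsettled. Adding 50 mM of either can block most killing. KCl then has little room to do better, and you could dismiss selective protection as a general salt effect.

So titrate every salt in twofold steps from about 1.5 to 50 mM added, just before the amoebae go in. Include potassium sulfate at half those molarities. Subtract salt-matched spontaneous release, set killing without added salt to 100%, and fit each half-inhibitory concentration (IC50). KCl can be roughly three times as potent as NaCl, though the gap in Caco-2 may differ. Call the protection selective if both control IC50s are reliably higher than KCl's, and the two potassium salts agree per millimole of potassium.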